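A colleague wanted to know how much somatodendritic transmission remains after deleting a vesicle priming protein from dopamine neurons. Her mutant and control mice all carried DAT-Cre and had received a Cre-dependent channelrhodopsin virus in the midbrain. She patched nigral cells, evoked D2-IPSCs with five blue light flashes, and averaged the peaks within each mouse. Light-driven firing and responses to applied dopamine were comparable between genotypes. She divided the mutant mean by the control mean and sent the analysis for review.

Her ratio is sound. Such a comparison overstates survival when an electrode evokes the current, because it also excites norepinephrine axons, whose transmitter reaches D2 receptors regardless of the deletion. One would then suppress those axons with UK14,304 in both genotypes, confirm reversal with idazoxan, and compare the resistant currents. She used light, however, and DAT-Cre confined the opsin to dopamine neurons, so norepinephrine axons were never recruited. She should report the ratio as the fraction of D2 transmission remaining, with no additional drug treatment.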